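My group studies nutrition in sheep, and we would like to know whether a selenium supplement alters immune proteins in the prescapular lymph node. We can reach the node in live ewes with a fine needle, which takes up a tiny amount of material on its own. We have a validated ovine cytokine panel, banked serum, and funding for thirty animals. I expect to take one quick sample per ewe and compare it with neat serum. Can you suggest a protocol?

Plan on two entries into the node, with the first flush of the second entry as your provisional sample. A single entry may look cleaner yet leave many proteins undetectable after the roughly hundredfold dilution of flushing. Second entries appear to give fuller, more uniform profiles in human neck nodes, but support is slim, and you must check this in sheep.

In a few ewes, use a new 23G needle for each entry, without suction. Expel each needle's contents with 1 mL of ice-cold PBS, keeping any further flushes apart because they are weaker. Spin for five minutes at 400 g and freeze the supernatants at −80°C. Do not discard any for redness alone.

Neat serum is far too concentrated to represent blood carryover. Instead, fill a matching needle with the same ewe's fresh blood and put it through the same flush and spin. Serum diluted 1:100 is a useful additional comparison.

Apply one detection rule and count the cytokines found in each aspirate but missing from its blood control. Choose your pass using that count, total signal, and agreement among similarly fed ewes.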